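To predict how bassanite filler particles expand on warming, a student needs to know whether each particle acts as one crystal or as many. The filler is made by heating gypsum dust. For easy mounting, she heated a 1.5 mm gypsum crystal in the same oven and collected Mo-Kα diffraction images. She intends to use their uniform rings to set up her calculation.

Diffraction sums contributions from the illuminated volume. For a cube of width L with an oriented skin of thickness t, the core fraction is (1 − 2t/L)³. When L greatly exceeds t, the core dominates, and there trapped water apparently dissolves gypsum and precipitates random bassanite. As L falls to 2t, that core vanishes. Her rings therefore cannot describe dust. Because t is unknown, she should reduce gypsum to micrometre size before heating, then record brief electron diffraction across individual grains. Single-crystal spots would justify modelling each particle with direction-dependent expansion.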